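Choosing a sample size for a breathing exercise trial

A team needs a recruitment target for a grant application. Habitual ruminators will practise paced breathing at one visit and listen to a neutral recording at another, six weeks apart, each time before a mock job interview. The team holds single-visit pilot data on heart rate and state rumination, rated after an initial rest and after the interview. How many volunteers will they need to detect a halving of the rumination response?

Include zero and negative second-visit mean changes in the power simulation. Merely shrinking the pilot response is too optimistic, because reliable increases over an early baseline can nearly vanish on repetition, even while heart rate rises. Prefer budgeting for parallel groups interviewed once.

If the crossover stays, add a rating immediately before each interview. About a third of habitual ruminators may finish their second visit reliably below the early baseline, but scores can drop beforehand. Check both baselines at each visit before declaring failure or reversal. Evidence is limited, so pilot both exposures.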